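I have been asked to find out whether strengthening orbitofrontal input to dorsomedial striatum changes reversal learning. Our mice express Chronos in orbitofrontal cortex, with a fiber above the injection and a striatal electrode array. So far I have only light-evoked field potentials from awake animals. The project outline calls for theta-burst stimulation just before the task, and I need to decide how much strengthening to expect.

I should be prepared for essentially none. Theta-burst potentiates in slices and some awake preparations, but in this pathway both it and 5 Hz stimulation tend to leave responses near control levels. Five minutes at 60 Hz produces strong depression. The evidence is thin and labs differ, so I will check our mice before starting behavior.

I will compare those three protocols with time-matched controls given only test pulses, since responses can drift. Every group gets 15 ms pulses at 0.2 Hz for 30 minutes on either side of induction.

On electrodes that respond at baseline, I will measure peak-to-peak amplitude within 100 ms of each pulse and calculate 100 × amplitude / mean baseline amplitude in one-minute bins. After averaging within mice, I will subtract the control change from each protocol's change and attach a confidence interval.

If theta-burst does nothing despite evoking spikes, while 60 Hz depresses responses, the outline needs revising. Otherwise, I could end up calling this pathway irrelevant to learning without ever having strengthened it.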